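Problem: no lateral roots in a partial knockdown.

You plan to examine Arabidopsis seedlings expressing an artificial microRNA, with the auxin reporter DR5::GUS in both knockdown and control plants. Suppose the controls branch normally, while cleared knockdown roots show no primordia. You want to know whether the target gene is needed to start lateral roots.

Check: Grow knockdown siblings with and without DR5::GUS together, under conditions where branching could still decline. Count primordia by anatomy, independently of GUS.

Reason: Healthy controls cannot show that a reporter is harmless to weakened tissue. In Drosophila eye discs, dpp-lacZ spares furrow formation in controls but eliminates it in a partial Cdc16 knockdown that otherwise impairs progression. Whether that carries over to roots is uncertain.

Action: Treat a consistent difference as modification by the reporter or something inherited with it. Describe the gene's role from plants without DR5::GUS.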